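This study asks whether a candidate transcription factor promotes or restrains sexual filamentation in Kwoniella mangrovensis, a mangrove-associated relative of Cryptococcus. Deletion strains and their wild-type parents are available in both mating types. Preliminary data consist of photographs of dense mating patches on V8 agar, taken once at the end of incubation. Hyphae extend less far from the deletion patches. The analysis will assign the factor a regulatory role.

A quick verdict of "activator" could mistake an early, short response for a weak one. In Cryptococcus neoformans, crosses that have lost a repressor can produce filaments by about 8 hours, although their patch margins later look sparser than wild type. Our primary outcomes will therefore be onset and filament frequency in the interior of a dilute spread.

**Preparation.** Partners will be mixed 1:1 at a common cell count. A pilot will select a dilution that leaves interior cells separate without abolishing wild-type filamentation. Suspensions will be applied to one end of slides bearing a thin V8 agar layer and spread by tilting. Slides will be held at 26°C, humid and equally lit. Single-parent slides will test for filamentation without mating.

**Timing.** The provisional schedule is 8–9, 18 and 44 hours. Because those times suit illuminated C. neoformans, we will recalibrate them for this species. Above all, the first observation must fall when wild type has few or no filaments.

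**Measurement.** Interior fields of similar density will be imaged at 100–200×. The index will be the number of filaments divided by the number of microcolonies. Margins will be reported separately, and basidium timing will not determine the assignment.

**Decision.** Earlier onset with a higher index will indicate repression, even with a thin final margin. Delayed onset with a lower index will support promotion. A margin difference alone will leave the role unassigned.

**Confirmation.** We will test whether overexpression has the opposite effect and measure pheromone transcripts at three-hour intervals from 0 to 12 hours and at 24, rescaled if necessary. Complementation will establish only that the deletion causes the phenotype.

**Limits.** The precedent is one pleiotropic regulator, assessed mostly qualitatively, and findings differ among laboratories. Dense patches will accompany every run to test whether the two readouts disagree in Kwoniella.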